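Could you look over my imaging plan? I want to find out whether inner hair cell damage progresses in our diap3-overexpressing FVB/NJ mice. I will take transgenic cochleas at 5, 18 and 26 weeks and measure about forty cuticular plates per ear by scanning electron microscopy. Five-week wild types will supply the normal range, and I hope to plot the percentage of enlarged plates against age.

Add wild types at 18 and 26 weeks, or your curve could rise without any progression due to diap3. Wild-type plates in one FVB/NJ colony grow larger and acquire a knob by four months, at which point area on surface images does not separate the genotypes. Those mice appear to hear well, so a hearing test cannot vouch for your controls.

1. Collect at least three cochleas per genotype at each age, keeping colony, processing, location and tilt alike.
2. Plot abnormal plates and fused bundles as separate fractions. Fusion correlates with reduced auditory brainstem response amplitude in these mutants, while enlargement does not.
3. Grade the wild types with their ages hidden. Few flags throughout means surface scoring will do. Many at five weeks means you should review your criteria and preparation and repeat.
4. If flags are common only in older controls, compare both genotypes at those ages by transmission electron microscopy of radial 16-kHz sections. Look for displaced or interrupted plates. These occur in young mutants, but are unproven as a way to distinguish older groups.

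Wherever many controls are flagged, claim progression only on evidence beyond plate size.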